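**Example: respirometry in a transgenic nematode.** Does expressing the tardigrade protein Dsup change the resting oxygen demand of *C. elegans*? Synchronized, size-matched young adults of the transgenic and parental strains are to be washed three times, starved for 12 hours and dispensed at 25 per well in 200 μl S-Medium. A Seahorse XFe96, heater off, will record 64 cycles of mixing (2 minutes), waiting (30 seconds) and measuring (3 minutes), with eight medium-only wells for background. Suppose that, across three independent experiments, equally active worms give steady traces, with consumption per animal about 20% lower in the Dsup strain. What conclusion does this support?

Oxygen consumption per worm depends on size, stage and movement, and these are matched here. The run lasts almost six hours, so deterioration or oxygen depletion could conceivably affect one strain more. A difference produced that way should develop as the traces drift, however, whereas these are steady. Mixing reoxygenates the wells, and leaving the heater off limits heat stress.

The instrument also counts oxygen used outside mitochondria, for example by oxygenases. Such consumption is normally a minority of the total, roughly a tenth to a fifth. To explain a 20% fall, it would have to be at the top of that range and disappear almost entirely in the Dsup strain, which is unlikely. It is also part of the animal's oxygen demand, so its contribution would affect the mechanism without changing the answer to the question asked.

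The results support the conclusion that the Dsup-expressing strain has about 20% lower resting oxygen demand than its parent under these fasted conditions. Reduced mitochondrial respiration is the likeliest source. Measuring the azide-sensitive portion would test that attribution, but the whole-animal finding stands without it.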